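# Scoring live and dead coral symbionts after formalin fixation

Trypan blue still separates live from dead coral symbionts (Symbiodiniaceae) after fixation in 10% formalin. Cells alive at fixation stay golden-brown, while already dead cells turn blue. The likely reason is that cells fixed alive keep excluding the dye during brief staining. Ruling out this dye because fixation kills everything discards usable information: fixed feces from obligate coral-eating fish typically hold millions of brown cells per milliliter.

Your best bet is to stain the fixed samples you have. This procedure is workable, though not shown to beat fresh staining or scoring by shape.

1. Use samples fixed with 10% formalin in filtered seawater, recording sample and fixative volumes.
2. Homogenize for about five seconds, containing formalin fumes. Filter through 120 µm and then 20 µm nylon mesh, keeping the filtrate.
3. Stain for five minutes with 0.16% trypan blue.
4. Make eight hemocytometer counts under brightfield with a 20× objective. Identify symbionts as round cells of about 6–12 µm with visible organelles and a prominent pyrenoid or accumulation body, confirming at higher magnification.
5. Calculate the live fraction as brown/(brown + blue). For live density, multiply the chamber's brown-cell concentration by the total dilution from fixative and stain.
6. Keep samples without brown cells as zeros in live-density averages. Treat animals, rather than repeated counts, as replicates.

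Include healthy and heat-killed symbionts as controls, fixed and stored like your samples.

The distinction holds for Symbiodiniaceae in 10% formalin and is usable on reef fish feces. Before relying on it with other organisms, long storage or other fixatives, including 5% formalin for sediment or seawater, split healthy cells, killed cells, a 50:50 mixture and one fresh sample, staining half of each unfixed and half after your fixation and storage. If the controls separate and the halves agree, score by dye; otherwise, measure viability in fresh material and report only total or intact counts from fixed samples.

Unfixed material remains necessary for showing growth. Expect brown cells in nearly all fecal samples from obligate coral eaters, but living cultures from only about half, and do not use dye counts to predict culture success. This is not a like-for-like comparison, because dye scores one moment while culture demands weeks of survival in artificial medium. The gap could reflect poor culturability, or fatally damaged cells that still exclude dye and inflate live counts. Fully digested cells also go uncounted, so the live fraction does not measure survival through the gut.

By default, stain your 10% formalin samples alongside fixed controls, identify cells by shape, score them by color, and report brown cells as an estimate of those alive at fixation.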